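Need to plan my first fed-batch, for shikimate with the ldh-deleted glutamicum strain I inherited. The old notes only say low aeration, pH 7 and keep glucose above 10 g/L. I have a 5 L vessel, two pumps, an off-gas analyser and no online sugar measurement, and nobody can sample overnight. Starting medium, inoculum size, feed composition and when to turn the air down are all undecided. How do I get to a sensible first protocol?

I would grow the cells aerobically overnight, turn the air down in the morning, and use a constant feed that you correct by day. Check the genotype first, because shikimate producers often lack aroK. If yours does, add phenylalanine, tyrosine and tryptophan, starting at 0.5 g/L each, plus 10 mg/L p-aminobenzoate.

Start with 2 L of CGXII without MOPS, containing 40 g/L separately sterilised glucose, 0.2 mg/L biotin, 30 mg/L protocatechuate and any selection antibiotic. Keep the 5 g/L urea, filter-sterilised, alongside the ammonium sulfate. Without it, ldh deletions can grow poorly at low oxygen, possibly because less acid means less ammonia is dosed. Run at 30 °C and pH 7, with one pump for 12.5% ammonia and the other for 500 g/L glucose containing 2 g/L magnesium sulfate heptahydrate. Urea can raise the pH early on, so use the feed pump for 1 M phosphoric acid until feeding starts. Add about 0.2 mL/L antifoam beforehand and fit a foam trap to protect the analyser.

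Grow a rich preculture, then about 200 mL in defined medium across baffled flasks. Inoculate to OD 0.5 in the early evening, with 1 vvm air and the stirrer holding DO at 30%. Expect OD 20 to 30 after roughly 14 to 18 hours, later for a slow strain, and induce during growth if required.

At that point, drop to 0.25 vvm and fix the stirrer at a speed giving about half the previous oxygen uptake rate. This is a starting guess, and DO may read zero, so steer by off-gas. If succinate and acetate build up, increase the stirring.

Start feeding at 8 mL/h when glucose nears 20 g/L. Check it every two or three hours with a blood glucose meter, using diluted supernatant and standards made in your medium. Before leaving, top up to 30 g/L and match the feed to measured consumption, which leaves room for an error of about 1 g/L/h overnight. A sudden fall in CO2 with rising DO usually means the sugar ran out.

Run for 48 to 72 hours, weighing both bottles and freezing supernatants for shikimate, dehydroshikimate, acids and ammonium. Keep the second run at 30% DO throughout, since shikimate can also be made well aerobically.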